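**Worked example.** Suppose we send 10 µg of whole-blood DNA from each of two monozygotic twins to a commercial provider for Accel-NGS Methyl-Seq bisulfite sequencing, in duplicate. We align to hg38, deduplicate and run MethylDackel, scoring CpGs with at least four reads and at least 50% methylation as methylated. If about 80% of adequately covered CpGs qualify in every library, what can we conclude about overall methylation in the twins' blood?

I start by asking whether anything besides methylation could make 80% of sites pass. Bisulfite sequencing treats a surviving cytosine as methylated, so incomplete conversion is the obvious candidate. It would affect both twins and both duplicates alike, which means their agreement cannot exclude it.

How much failure would it take? Commercial conversion usually leaves roughly 1% or less of unmethylated cytosines unconverted. At the minimum depth, a truly unmethylated site needs two of four reads to be wrong. With independent errors at 1%, that happens about 0.06% of the time, and even at 5% only about 1.4% of the time. Substantial inflation would need a gross failure, and I have no reason to suspect one when the result is just what I expect from human blood. Non-CpG methylation in the same reads, which should be near zero, gives an easy check.

I also wonder whether the covered sites represent the genome. Bisulfite libraries can underrepresent GC-rich, often unmethylated islands, and that bias would be shared across libraries too. It might shift the figure by a few points, but islands hold only a small minority of CpGs, so it cannot create a methylated majority. Likewise, the cutoff discards information about intermediate sites, but most blood CpGs lie well above or below it, so the broad picture holds.

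I conclude that both twins have the heavily methylated genome typical of blood, with about four fifths of adequately covered CpGs methylated in at least half their reads, and no gross difference between them by this measure. I would report that as a proportion of sites, calculating mean methylation separately from the read counts. It leaves room for differences between the twins at individual loci.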